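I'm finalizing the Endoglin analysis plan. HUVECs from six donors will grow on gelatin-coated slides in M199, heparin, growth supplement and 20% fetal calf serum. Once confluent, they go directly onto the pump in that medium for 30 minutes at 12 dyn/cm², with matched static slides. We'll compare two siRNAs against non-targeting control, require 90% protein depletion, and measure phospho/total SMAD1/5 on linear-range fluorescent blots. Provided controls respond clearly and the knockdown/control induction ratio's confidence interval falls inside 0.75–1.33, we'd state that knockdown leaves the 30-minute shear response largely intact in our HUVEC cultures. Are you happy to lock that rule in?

The part I would think hardest about is the 20% serum. It supplies BMP9 and related ligands, so SMAD1/5 will already be partly phosphorylated before flow starts. If that baseline were at the ceiling, knockdown and control could look alike simply because neither could respond. Your requirement for a clear control response excludes that, and linear-range detection excludes the equivalent problem on the blot.

A subtler possibility is that everything passes because abundant ligand makes Endoglin dispensable, although it would matter at lower concentrations. That would undermine a general claim that shear signalling does not need Endoglin. Your statement, however, concerns knockdown at one time point in your own cultures, and it would remain true. A low-serum arm would answer a further question that you have not set out to settle.

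Could the induction come from handling the medium? Moving starved cells into serum would certainly mimic a response, but yours stay in their growth medium and have matched static slides. Flow also improves ligand delivery to the cell surface, which is part of applying shear in this system. That would need separating if you were identifying a mechanosensor, but your conclusion does not assign a mechanism.

Residual protein is a similar matter. The last tenth of Endoglin might support signalling, which is why saying that knockdown leaves the response intact is the right wording. Two siRNAs make it unlikely that an off-target effect happens to conceal a real loss, and six donors keep the result from resting on one unusual cord.

That leaves precision. With six paired donors, a 95% interval fits your bounds only if the donor ratios are fairly consistent, with scatter below roughly 30% even when centred on one. You could therefore end up with an inconclusive result. But noise would then stop you from making the claim, which is exactly what an equivalence rule should do, and retaining at least three quarters of the induction is a reasonable meaning of largely intact.

Yes, I am happy to lock it in as written.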